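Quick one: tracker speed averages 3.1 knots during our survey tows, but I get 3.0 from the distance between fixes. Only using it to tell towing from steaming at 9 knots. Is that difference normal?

Yes, that's normal, and it won't affect telling towing from steaming. Distance between fixes assumes a straight line, so it misses the small bends in the boat's path and usually gives a slightly lower speed than the tracker's own reading. A difference of 0.1 knots is only about 3%, and could partly be rounding.

Use either measure, with a cutoff around 5 or 6 knots. The tracker speed is a little handier because a gap in the fixes or a tight turn can make a steaming boat look slow when you calculate speed from positions.

Drifting, hauling and harbour manoeuvres will also fall below that cutoff, so if those are in the file, count roughly 2 to 4 knots as towing and exclude positions in port.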